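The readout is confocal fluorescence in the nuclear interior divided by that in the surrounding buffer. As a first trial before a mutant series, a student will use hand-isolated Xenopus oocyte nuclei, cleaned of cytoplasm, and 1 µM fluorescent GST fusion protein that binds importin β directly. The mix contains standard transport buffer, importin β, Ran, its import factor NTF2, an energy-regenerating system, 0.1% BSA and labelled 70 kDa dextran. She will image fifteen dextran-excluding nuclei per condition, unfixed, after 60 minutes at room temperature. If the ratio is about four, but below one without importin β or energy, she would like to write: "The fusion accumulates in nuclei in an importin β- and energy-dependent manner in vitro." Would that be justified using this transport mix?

For this sentence to hold, I need intact envelopes, a working Ran cycle and enough time for cargo to reach the interior.

The fusion binds importin β directly, so importin α is unnecessary. Ran, NTF2 and energy are supplied, while RCC1 should come with the nucleus and RanGAP with the pores' cytoplasmic filaments. Losing too much of either would weaken import, but would not manufacture an energy-dependent ratio of four.

These nuclei are huge, so I should check timing. With a radius near 200 µm and an assumed diffusion coefficient of 10 µm²/s, mixing takes roughly ten minutes. An hour is adequate, and measuring the interior avoids mistaking rim binding for entry.

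I am least sure of the "standard" buffer. At 0.1%, BSA offers almost no colloid osmotic support, so isolated nuclei may swell, tear or lose protein. Could that produce the proposed result? A torn envelope would admit 70 kDa dextran, and she scores only nuclei that exclude it, unfixed and in the same mix. A transient leak admitting cargo should admit dextran too. Swelling alone dilutes the contents and cannot concentrate cargo fourfold. The buffer might therefore cost her usable nuclei or signal, but it would not explain a positive result.

Finally, binding to nuclear contents could raise the ratio above one, but passive entry followed by binding should also occur without importin β or energy. Ratios below one in both omissions would exclude that explanation. Retention after import remains possible and is compatible with her wording, which claims only accumulation and its requirements in vitro.

If she gets those ratios, I consider the sentence justified, and she should go ahead with this mix.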